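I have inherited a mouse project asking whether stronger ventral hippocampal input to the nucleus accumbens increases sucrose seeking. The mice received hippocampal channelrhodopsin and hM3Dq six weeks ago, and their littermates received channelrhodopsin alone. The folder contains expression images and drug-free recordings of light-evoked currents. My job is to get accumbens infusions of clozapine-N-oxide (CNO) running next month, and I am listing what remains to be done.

Ordinarily I would confirm expression and start infusing, but that assumes a receptor that excites somata also boosts terminals. In rat slices, hM3Dq can take roughly a third off ventromedial prefrontal transmission to the basolateral amygdala. The evidence is slim and other labs' findings are mixed, so I cannot assign either sign to my mouse pathway without recording it.

I will cut accumbens slices containing no hippocampal cell bodies and hold neurons at −70 mV in picrotoxin. Currents around 100 pA should leave room for movement either way. Every 30 seconds I will deliver two flashes separated by 50 ms, collecting five stable minutes before adding 10 μM CNO.

My endpoint is 100 × (CNO − baseline)/baseline, using the closing five minutes and a two-sided test. If the first current falls while the second-to-first ratio climbs, I will suspect reduced release. The littermates will tell me whether CNO does anything without the receptor.

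Only an increase justifies the planned infusions. Failing that, I will validate optical terminal stimulation, remembering that it may recruit collaterals.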